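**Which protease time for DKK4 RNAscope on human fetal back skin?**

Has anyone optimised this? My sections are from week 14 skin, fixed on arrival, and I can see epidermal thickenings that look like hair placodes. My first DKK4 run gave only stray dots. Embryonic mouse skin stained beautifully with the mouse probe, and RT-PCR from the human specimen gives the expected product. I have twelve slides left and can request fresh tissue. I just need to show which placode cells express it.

**Best answer**

Don't spend those slides on a protease series yet. Background signal is the expected result for DKK4 in uncultured human fetal skin. The placodes express other WNT targets, and why this one differs from mouse is unknown.

Neither of your checks predicts human staining. Endpoint RT-PCR can make a convincing band from very rare RNA, and your mouse slide used a different probe. Here is how to find out whether your blank is real.

Start with public human expression data, looking at raw counts and how many placode cells express the gene. To choose better markers, calculate average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis) and shortlist those above 1.5.

Keep your remaining slides as the native sample. Week 14 is reasonable, as trunk placodes arise around weeks 13–14. Run EDAR, FGF20 or SHH with DKK4, or on the next section. Signal in those thickenings establishes both their identity and the survival of their RNA.

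Then make the control you are missing, which is human tissue with plenty of DKK4. Put fresh skin on filters in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Incubate at 37°C for about 20 hours, with a vehicle-treated piece alongside, and process both like your original specimen.

Present four panels, each with the probe for its species:

- Embryonic mouse placodes should stain strongly.
- Uncultured human skin should remain at background.
- Vehicle explants should stain faintly, because culture induces some expression.
- Stimulated explants should show clearly more signal.

Given that pattern and confirmed native placodes, report "DKK4 was below detection". If the stimulated piece is empty too, troubleshoot the probe and stimulation before interpreting anything.

There isn't much human evidence yet, so your own controls matter. Avoid claiming that the gene is never expressed or has no role.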